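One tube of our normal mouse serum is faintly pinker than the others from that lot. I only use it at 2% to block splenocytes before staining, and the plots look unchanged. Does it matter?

No, carry on using it. A faint pink tint is almost certainly a little hemoglobin from red cells that lysed during collection or processing. At 2% it is very dilute, it won't stop the serum IgG from blocking Fc receptors, and your unchanged plots are the check that counts.

If the tube has been frozen, invert it gently after thawing, since serum separates into layers and that alone can change its shade. I'd only replace it if it turns cloudy, smells off or your background staining starts to rise.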